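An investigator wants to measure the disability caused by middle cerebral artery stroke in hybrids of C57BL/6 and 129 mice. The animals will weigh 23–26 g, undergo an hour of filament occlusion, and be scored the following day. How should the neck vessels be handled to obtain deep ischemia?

Any vessel closed upstream may feed more than the target. Disabling a shared part produces several defects, which are easily read as one. Thus, substituting a bacterial kinase's tail tyrosines blocks phosphorylation, but probably also separates its subunits, giving a misleading result.

Here the tempting step is to close the common carotid. In many C57BL/6 mice it also sustains the posterior cerebral artery, and closure can add infarcts that roughly double the lesion and worsen scores. The hybrids may share this anatomy, in which case middle cerebral disability would be overestimated.

Leave the common carotid open, and enter by the external carotid stump. Limit collateral flow with a temporary pterygopalatine tie, and use a 1.5 mm coating to avoid covering the posterior artery's origin. Published experience is mixed and hybrids need their own validation, so run a pilot, checking for a flow drop above 80% and an intact hippocampus and thalamus.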